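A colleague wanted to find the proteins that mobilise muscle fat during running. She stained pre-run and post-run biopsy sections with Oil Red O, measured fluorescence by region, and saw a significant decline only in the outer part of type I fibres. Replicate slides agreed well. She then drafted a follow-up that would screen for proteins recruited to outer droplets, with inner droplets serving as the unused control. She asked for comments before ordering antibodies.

The weak point is the control, because the inner droplets have not been shown to be unused. Oil Red O biases the lipid map outwards, and depletion that appears throughout the fibre with BODIPY 493/503 can appear confined to its border. Replicate slides would simply repeat that error. If both pools are mobilised, her screen would discard the very proteins recruited to both.

She should hold the order and restain spare sections. Paired biopsies should share a slide and be fixed, labelled for laminin and fibre type, treated with BODIPY for 20 minutes in darkness, and imaged by the next day. Keeping thresholds constant, she should calculate 100 × stained area / region area for the interior and for borders of 2 µm and 5 µm. She then needs a region-by-time test, since significance in just one region does not establish a difference.

If inner lipid falls too, the resting biopsy should become her control for both regions. The dye evidence is still slender, so electron microscopy is worthwhile before committing to a region-specific screen.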